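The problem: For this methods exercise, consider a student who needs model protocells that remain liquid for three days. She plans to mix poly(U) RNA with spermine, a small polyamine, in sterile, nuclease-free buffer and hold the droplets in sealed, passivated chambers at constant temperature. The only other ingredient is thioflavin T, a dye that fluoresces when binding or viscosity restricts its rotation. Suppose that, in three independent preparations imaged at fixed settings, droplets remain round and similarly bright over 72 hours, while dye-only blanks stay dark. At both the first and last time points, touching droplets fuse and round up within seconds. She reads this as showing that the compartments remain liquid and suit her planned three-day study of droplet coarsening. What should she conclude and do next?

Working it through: Could these droplets have stopped being liquid and still look like this? Roundness alone would allow it, since a sphere that gels stays spherical. Steady thioflavin T fluorescence would allow it too. The dye responds to binding as well as viscosity, so association with concentrated RNA might hold its signal steady while the material changed. Dark blanks only show that free dye is dim. If those were her only observations, I would not accept the claim.

But she also sees touching droplets fuse and round up within seconds at 72 hours. That requires material to flow under surface tension. Gelled droplets would stick as doublets or stall partway, and a rigid shell would obstruct merging. This evidence does not depend on what the dye reports.

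Might a few liquid survivors be fusing among a hardened majority? Then I would expect stuck pairs and lumpy clusters, whereas the droplets stay round and fuse on contact in three independent preparations. Could they harden between observations and melt again? With sealed chambers and constant temperature, I see nothing to drive that. I also know that poly(U) has little stable structure at ordinary working temperatures and readily forms liquid coacervates with spermine, so lasting fluidity is unsurprising.

RNA breakdown might keep droplets fluid by shortening the chains. Yet the buffer is sterile and nuclease-free, and extensive degradation should tend to dissolve or dim them, which she does not see. Slight cleavage remains possible, but would not make the liquid droplets any less liquid. Evaporation and wall adhesion could distort coarsening, and she has already sealed and passivated the chambers against them.

She has not shown that viscosity is exactly constant, but she has not claimed that, and she does not need it to begin measuring how droplets grow. I am confident that her reading is sound, with fusion as the deciding evidence. She should conclude that the compartments remain liquid for three days under these conditions and start the coarsening study as planned.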